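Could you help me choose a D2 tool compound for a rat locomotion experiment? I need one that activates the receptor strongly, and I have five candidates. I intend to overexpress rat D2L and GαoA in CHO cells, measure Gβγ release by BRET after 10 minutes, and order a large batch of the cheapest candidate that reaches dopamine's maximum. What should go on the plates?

Add aripiprazole and a second assay, since your rule could buy you a very weak agonist. In HEK293 cells overexpressing D2L, such compounds can reach dopamine's full GαoA response, likely through efficient coupling that saturates the signal. Expect the same in your CHO cells, but verify it, as laboratories get differing results.

1. Titrate dopamine, your five candidates and aripiprazole, a known weak partial agonist, up to about 10 µM.
2. Run the same dilutions in a β-arrestin2 recruitment assay with the rat receptor, also read at 10 minutes. Cotransfect GRK2, because leaving it out can lose roughly two thirds of the signal.
3. Express every plateau relative to dopamine's within its own assay.
4. Look at aripiprazole first. If it equals dopamine at GαoA, those heights cannot tell strong candidates from weak ones. If it falls clearly short, submaximal plateaus are usable, although a stronger partial agonist can still look full.

Hold the order until both assays are in, and choose among the candidates that look full at GαoA by their arrestin maxima.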